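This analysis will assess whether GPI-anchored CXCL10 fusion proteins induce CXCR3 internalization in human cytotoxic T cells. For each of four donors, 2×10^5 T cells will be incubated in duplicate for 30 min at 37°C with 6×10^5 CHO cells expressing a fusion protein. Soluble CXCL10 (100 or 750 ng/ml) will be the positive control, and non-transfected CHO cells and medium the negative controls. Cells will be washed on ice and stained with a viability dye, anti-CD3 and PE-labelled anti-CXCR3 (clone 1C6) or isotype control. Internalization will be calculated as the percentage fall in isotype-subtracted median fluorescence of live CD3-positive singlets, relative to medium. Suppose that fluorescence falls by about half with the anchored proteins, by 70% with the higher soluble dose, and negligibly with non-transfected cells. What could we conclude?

Let's start with what this assay normally relies on. It was built for soluble chemokine acting on suspended cells, and it assumes that the ligand washes away, the antibody can reach the remaining receptor, and the cells we measure represent those we treated. Our ligand sits on another cell, so we should check that those assumptions carry over.

Could bound CXCL10 hide the epitope? Clone 1C6 recognises the receptor's N-terminal region, which also contacts chemokine, so competition is conceivable. To explain our result, though, about half the receptors would have to stay occupied on the surface through 30 minutes at 37°C, the washes and incubation with a high-affinity bivalent antibody. Agonist-bound CXCR3 normally internalizes within minutes at that temperature. The anchored ligand also largely leaves with the CHO cell, and we are measuring T cells that have separated from their partners. Some GPI protein may shed or transfer, but it is unlikely to keep half the receptors covered. Masking should be a minor contribution, and a parallel incubation on ice would be a simple way to gauge it.

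Could the singlet gate discard the brightest T cells because they remain stuck to CHO cells? Halving the median would take a large, selective loss of cells. Chemokine binding alone makes a weak tether, and cold washing and resuspension should break most of these contacts. We would also see such a loss as abundant CD3-positive doublets in the data we already collect. Meanwhile, the non-transfected control shows that crowding and CHO contact alone do little.

We can therefore conclude that the anchored CXCL10 proteins engage CXCR3 and induce its internalization, lowering surface receptor by about half in 30 minutes, against 70% for 750 ng/ml soluble chemokine. Those figures describe net surface loss and do not rank potency, because the effective anchored dose is unknown.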